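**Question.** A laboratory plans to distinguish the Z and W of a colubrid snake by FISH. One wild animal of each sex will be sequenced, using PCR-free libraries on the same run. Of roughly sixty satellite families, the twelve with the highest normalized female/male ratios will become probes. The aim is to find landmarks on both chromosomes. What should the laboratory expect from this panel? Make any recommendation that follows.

**Model answer.** Amplification and batch effects are unlikely to explain much, because the libraries are PCR-free and run together.

The important feature is that a spatial question is being put to an aggregate measurement, with one individual representing each group. Aggregation erases arrangement, and lets everything outside the region of interest either damp a real difference or supply a false one.

Writing A, Z and W for a family's amounts on the autosomes and each sex chromosome, the ratio is (A in the female + Z + W)/(A in the male + 2Z). A large A forces it toward 1, even with a conspicuous W block. If Z equals W, different positions make no difference to it. If A is greater in this particular female, it rises without any sex linkage.

The panel may therefore contain real W markers, but it is liable to miss good landmarks. Some probes, possibly including the first-ranked one, may label only autosomes, however large their implied excess. The proportions cannot be predicted.

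The laboratory should limit biased families to six. These should include Z candidates, with ratios below 0.75, and W candidates, with ratios of at least 2 or no male reads. The most abundant of each come first, but W candidates below 0.02% of the genome should be retained, since they can be exclusive to that chromosome. At least six more should be picked whatever their bias, including highly and moderately abundant tandem families. All should be mapped by arm and position in several snakes per sex, if possible including the sequenced pair, whose karyotypes may explain misleading ratios.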